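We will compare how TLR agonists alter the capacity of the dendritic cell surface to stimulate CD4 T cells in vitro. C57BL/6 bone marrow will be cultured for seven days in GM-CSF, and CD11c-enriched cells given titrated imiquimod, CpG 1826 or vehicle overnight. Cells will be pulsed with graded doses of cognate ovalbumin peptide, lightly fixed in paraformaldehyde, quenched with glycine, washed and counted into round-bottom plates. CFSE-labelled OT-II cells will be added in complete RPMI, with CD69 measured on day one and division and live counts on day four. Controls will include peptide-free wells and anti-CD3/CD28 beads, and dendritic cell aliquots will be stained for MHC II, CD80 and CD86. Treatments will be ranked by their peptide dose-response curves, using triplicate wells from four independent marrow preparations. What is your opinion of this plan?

If our ranking turned out wrong despite tidy controls, we would first look at fixation, since beads bypass the dendritic cell and peptide-free wells only show background. Paraformaldehyde stops cytokine secretion and membrane movement, and can weaken stimulation. However, lightly fixed cells generally retain usable peptide-MHC complexes and costimulatory ligands, and every group is treated alike. Because we are asking about the surface, losing secretion serves our purpose. The peptide also needs no processing and is loaded beforehand.

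Could something travel with the cells into the coculture? Residual fixative could poison T cells, while imiquimod or CpG might influence them directly. Quenching and washing make both unlikely to matter, and fixed dendritic cells cannot respond to leftover agonist. Live counts would also expose substantial toxicity.

We should then ask what else living dendritic cells normally provide. They supply cysteine and other support to mouse T cells, so fixed cells might trigger CD69 without sustaining division. Complete RPMI for mouse T cells ordinarily contains mercaptoethanol, which covers that need. Beads supply no cysteine either, so a seriously inadequate medium should show up there, and the early CD69 reading helps separate triggering from later growth.

Finally, the agonists could change peptide loading, survival or the mixture of dendritic and macrophage-like cells in these CD11c-enriched cultures. Counting after fixation corrects unequal recovery. Greater loading through increased MHC II is part of the surface change we want to measure, and the staining helps us interpret it. The mixture limits our conclusion to GM-CSF-derived cells, but each treatment starts from the same population. Titrating both agonist and peptide also guards against ranking treatments at a single saturating or ineffective dose.

None of these risks looks large enough to justify a change, so I would go ahead as planned. I am fairly confident that the curves will rank the stimulatory capacity of these fixed surfaces, with little risk of a hidden artefact deciding the order.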